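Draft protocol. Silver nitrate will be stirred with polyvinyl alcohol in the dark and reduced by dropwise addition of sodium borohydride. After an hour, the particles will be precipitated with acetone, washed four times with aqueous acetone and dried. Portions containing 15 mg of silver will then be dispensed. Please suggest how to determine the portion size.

Comments. The obvious method, weighing what remains after combustion, lumps the product with anything incombustible carried over from its preparation. Carryover inflates such totals, and portions based on them come up short. In fat-cell work, buffer albumin survives washing and is assayed as cellular protein, so blots are underloaded. Our carryover would be sodium borate from the reduction, leaving portions with under 15 mg of silver.

Because borate can reprecipitate in each acetone wash and withstands heating, a stable thermogravimetric residue shows only the highest possible silver content. Add these steps:

1. Digest an accurately weighed sample of each batch in nitric acid.
2. Measure silver by atomic absorption and calculate its mass fraction.
3. Divide 15 mg by that fraction to obtain the portion size.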